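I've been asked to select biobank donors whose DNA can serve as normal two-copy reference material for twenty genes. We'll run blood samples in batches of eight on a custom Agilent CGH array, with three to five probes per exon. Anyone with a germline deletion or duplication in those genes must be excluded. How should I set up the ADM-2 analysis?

Here, failing to trigger a rule will count as proof that nothing is there. If the rule relies on plentiful evidence, real events that leave few traces get recorded as absent. Fisheries analysts meet this when they recognize a port visit only by a position logged in port: a silent transmitter erases the visit, and two voyages become one.

My traces are probes. ADM-2 scores grow with their number, so a one-exon deletion could vanish and its carrier be certified normal.

Threshold 8 would therefore be a bad choice. It can drop half the real variants and still admit long, shallow artifacts. I'll use 6, leave Fuzzy Zero off, and retain calls from two probes upward with an absolute mean log2 ratio over 0.3. To weed these, I'll ask that a third of the probes reach +0.5 or −0.8, with two required in three-probe calls. Before any donor is accepted, two of us will examine all twenty genes by eye and send doubtful exons for qPCR.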